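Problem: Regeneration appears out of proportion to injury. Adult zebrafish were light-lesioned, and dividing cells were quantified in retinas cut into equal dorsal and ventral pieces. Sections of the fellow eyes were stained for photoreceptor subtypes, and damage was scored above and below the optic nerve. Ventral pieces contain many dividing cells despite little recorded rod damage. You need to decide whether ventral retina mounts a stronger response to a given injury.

The zebrafish optic nerve head lies ventral to the retina's midpoint, and much of the rod lesion can fall between the two. Your damage scores call that stretch dorsal, while your dissection puts it in the ventral piece. This can inflate the ventral response per unit of injury.

To fix the mismatch, rescore the sections.

1. Measure the whole arc, L, starting at the ventral margin, and set the boundary at L/2.
2. Locate each subtype's lesion start, a, and end, b. For rods, use a fixed cutoff, such as at least 50% rhodopsin loss against position-matched unlesioned tissue.
3. Take max(0, min(b, L/2) − a) as ventral extent and max(0, b − max(a, L/2)) as dorsal extent, each expressed as a percentage of L/2.
4. Count surviving cells at set distances from the midpoint, because equally wide lesions can differ in severity.

Now compare proliferation with injury within each fish, considering cones as well as rods. Pursue a regional difference only if it survives rescoring and shifting the midpoint by your tracing error.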